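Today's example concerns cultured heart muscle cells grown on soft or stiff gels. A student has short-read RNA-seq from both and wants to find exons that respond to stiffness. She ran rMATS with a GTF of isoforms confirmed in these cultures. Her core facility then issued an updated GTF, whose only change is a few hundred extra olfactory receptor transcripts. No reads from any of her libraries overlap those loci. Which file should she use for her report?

She should use the updated file and report her results in the usual way. Extra isoforms cause trouble when they lie in expressed genes. There, rMATS builds new comparisons from them, and the significant list can gain both real events and structures the cells never make, even at a strict P cutoff. Both paths of each event then need verifying. Her additions lie entirely at loci without reads, so they supply no counts to test. She can apply her normal coverage, FDR and inclusion difference thresholds and move on.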